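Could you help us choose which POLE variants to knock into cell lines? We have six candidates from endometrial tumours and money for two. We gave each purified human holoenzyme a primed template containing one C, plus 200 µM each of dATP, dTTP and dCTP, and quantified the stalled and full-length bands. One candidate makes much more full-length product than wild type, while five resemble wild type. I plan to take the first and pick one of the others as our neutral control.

Hold off on choosing that control, because any of the five could lack proofreading. Under your conditions, wild-type Pol ε readily gets past C, usually by putting A opposite it, and disabling the exonuclease adds little. Your standout may be a strong mutator, but the others remain unclassified.

Remeasure all six on three new templates, carrying a lone A, G or T, without dTTP, dCTP or dATP respectively. Include wild-type and exonuclease-dead proteins. Not every lab sees the same base dependence, so run that pair on C too.

Equalise polymerase activities using complete nucleotide mix. Then use 200 µM of each remaining dNTP and a several-hundredfold DNA excess, sampling every minute for four minutes at 37 °C. Calculate 100 × full-length / (full-length + stalled), and average over time if it holds steady.

Base your shortlist on templates that separate the controls. Choose one variant consistently above wild type, and a provisional neutral control that tracks wild type throughout. The cells must still settle mutation rates, since even the hypermutator V411L need not exceed exonuclease-dead bypass.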